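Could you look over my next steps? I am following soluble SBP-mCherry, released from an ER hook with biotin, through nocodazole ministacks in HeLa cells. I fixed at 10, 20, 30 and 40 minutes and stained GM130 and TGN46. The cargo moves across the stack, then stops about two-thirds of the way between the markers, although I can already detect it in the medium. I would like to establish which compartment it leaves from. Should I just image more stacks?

More stacks would only sharpen an ambiguous average. Your ER is probably still feeding the first cisterna, and that pool plus a TGN pool can read as two-thirds. Here is my plan.

First, add 60- and 75-minute samples, aiming for an empty ER with measurable Golgi signal. Cycloheximide helps, although existing cargo must still drain. Include galactosyltransferase and ask whether mCherry matches it and later overtakes it.

Second, because soluble cargo may still appear stalled, do immunogold electron microscopy at 30 minutes. Orient more than 15 stacks using GM130, and score the percentage of gold in each cisterna and the tubulovesicular TGN beyond. Peaks at both ends would explain your plateau.

Third, insert a furin site that gives a clear size shift, and blot lysate and medium over time. Mostly intact cellular protein with exclusively cleaved secreted protein supports TGN transit, though furin also acts after the Golgi.

Findings differ between labs, so claim transit only if your own three tests agree. For now, report cis-to-trans progression, with TGN passage likely but untested.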